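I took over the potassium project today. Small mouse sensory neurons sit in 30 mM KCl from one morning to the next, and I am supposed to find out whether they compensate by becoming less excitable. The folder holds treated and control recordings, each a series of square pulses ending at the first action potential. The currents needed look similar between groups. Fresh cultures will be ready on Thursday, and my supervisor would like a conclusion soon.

What catches my eye is that every file ends at one abruptly evoked spike. That is the response most likely to survive a loss of sodium current, since a sharp onset gets ahead of inactivation. I cannot call this a negative result yet.

I would normally avoid ramps because they inactivate sodium channels, but here that is probably what would uncover a difference. On Thursday each cell gets both shapes from −60 mV, within an hour of washout. I will use 1 s ramps, going up by 10 pA to at most 1 nA, and then locate rheobase with 1 s steps. After that I will double, triple and quadruple the step to see whether treated cells stay stuck at one spike.

I must resist throwing out blank ramp traces. If the cell still fires to a step, it counts as a nonresponder, censored at 1 nA. My conclusion will rest on ramp rheobase and on responder fractions, the latter compared by Fisher's exact test. The channel explanation will remain an inference unless I measure the currents.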